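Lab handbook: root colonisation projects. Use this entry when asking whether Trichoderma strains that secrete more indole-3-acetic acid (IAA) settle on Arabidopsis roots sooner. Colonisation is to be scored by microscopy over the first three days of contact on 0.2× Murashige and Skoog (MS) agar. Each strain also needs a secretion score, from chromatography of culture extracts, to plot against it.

1. Culture strains in liquid 0.2× MS and potato dextrose broth, each with and without tryptophan. Some Trichoderma strains that yield IAA in the supplemented broth give none detectable in MS, so broth scores can misrepresent your plates.
2. Record spot position, colour, tryptophan dependence and activity on auxin reporter seedlings, because other compounds can migrate with IAA.
3. Recover an IAA spike from MS, since failed extraction mimics a negative.
4. Measure co-culture IAA by mass spectrometry, because liquid cultures could miss trace or root-induced production. Plot colonisation against these values.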